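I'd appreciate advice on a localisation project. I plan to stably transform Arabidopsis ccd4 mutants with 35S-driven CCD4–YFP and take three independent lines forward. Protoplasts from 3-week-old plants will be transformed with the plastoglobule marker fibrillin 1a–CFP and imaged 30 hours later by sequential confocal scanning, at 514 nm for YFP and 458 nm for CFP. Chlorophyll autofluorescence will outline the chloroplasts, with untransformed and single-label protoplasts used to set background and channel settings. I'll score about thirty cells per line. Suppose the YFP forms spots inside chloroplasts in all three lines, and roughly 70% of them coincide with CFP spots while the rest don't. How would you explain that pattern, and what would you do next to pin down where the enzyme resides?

The first alternative I'd weigh is aggregation, since a tagged enzyme driven by 35S can form bright stromal spots. To overturn a plastoglobule assignment, though, aggregates would have to coincide with fibrillin 1a most of the time in all three lines. Chance overlap is unlikely to reach 70% if the spots are discrete and sparse, so the marker would have to be recruited into the aggregates. That is possible, but less likely than shared residence on plastoglobules, where a carotenoid cleavage enzyme would find its substrates. Aggregation remains a reasonable explanation for some of the unmatched spots.

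I'd also expect incomplete overlap for technical reasons. CCD4–YFP has been present throughout development, whereas the marker has had only 30 hours to accumulate and may label existing plastoglobules unevenly. CFP is also relatively dim, and small spots can shift between sequential scans. Together, these effects could plausibly account for much of the remaining 30%, so that fraction isn't good evidence for a second compartment.

I would read the pattern as CCD4 residing mainly in plastoglobules, with the other spots probably being weakly labelled plastoglobules and perhaps some aggregates. Check whether overlap improves with stronger CFP expression and line-by-line scanning, and whether unmatched spots are commonest in the highest YFP expresser.

To pin it down, isolate chloroplasts from the stable lines, without the transient marker, and float the plastoglobules on a sucrose gradient. Blot for the fusion alongside endogenous fibrillin and thylakoid, envelope and stromal markers, checking that it is full length. Plastoglobule-bound CCD4 should float with fibrillin, whereas protein aggregates should sediment. Immunogold electron microscopy could resolve any remaining pool, and rescue of the mutant's carotenoid phenotype in seeds or senescing leaves, ideally also with a native-promoter construct, would show that the fusion is functional.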